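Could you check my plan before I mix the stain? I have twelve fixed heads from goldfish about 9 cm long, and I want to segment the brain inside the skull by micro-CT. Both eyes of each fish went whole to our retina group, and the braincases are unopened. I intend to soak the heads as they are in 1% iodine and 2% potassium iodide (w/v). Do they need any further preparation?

Fish lenses take up so much iodine that they harden the X-ray beam, which can make nearby brain look falsely dark. An intact head therefore needs both lenses removed through small cuts at the corneal margin before staining, with the eye cups left behind. Your lenses went to the retina group with the eyes, so that source of error is gone. Go ahead as planned, with the braincases closed. Start with four days in 50 mL per head, stirred and replaced daily, and scan one head at each change to confirm the timing.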